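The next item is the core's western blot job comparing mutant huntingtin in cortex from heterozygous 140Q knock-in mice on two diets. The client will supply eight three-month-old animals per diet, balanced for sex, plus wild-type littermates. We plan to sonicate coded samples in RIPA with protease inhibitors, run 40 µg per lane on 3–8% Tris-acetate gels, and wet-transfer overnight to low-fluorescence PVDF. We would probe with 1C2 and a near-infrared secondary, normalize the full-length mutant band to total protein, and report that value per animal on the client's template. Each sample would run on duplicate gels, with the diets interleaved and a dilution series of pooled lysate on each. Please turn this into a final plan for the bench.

For a diet effect to appear, full-length mutant huntingtin has to dissolve, reach the membrane and give a proportional signal. RIPA would leave aggregates behind, but those consist mostly of N-terminal fragments and should be limited in heterozygous cortex at three months. Sonication should recover the full-length protein well. Tris-acetate gels and overnight wet transfer suit a protein of about 350 kDa, while interleaving and duplicate gels keep uneven transfer from masquerading as a diet effect.

Will 1C2 see the right thing? It strongly favors expanded polyglutamine, so 140Q should be clear and the short normal mouse tract essentially invisible. The wild-type littermates will confirm the band's identity. TBP and any endogenous mouse IgG picked up by the secondary run far below huntingtin, so neither should interfere. Loading 40 µg could push the antibody signal or total protein stain out of proportion, but the dilution series on each gel would reveal that.

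Because the epitope is the repeat itself, differences in repeat length could alter the signal per molecule. We would expect inherited variation within one colony to be small relative to 140 glutamines, with no particular reason to follow diet, and somatic expansion in bulk cortex should be slight at this age. That seems too small a risk to justify a second antibody. Eight animals per diet could miss a subtle change, but should be reasonable for a substantial one.

We will run the job as written. Coded samples will be sonicated in RIPA with inhibitors and loaded at 40 µg on duplicate 3–8% gels, with diets interleaved alongside the wild-type controls and pooled dilution series. After overnight transfer, we will image total protein, probe with 1C2 and the near-infrared secondary, and enter each animal's mean normalized full-length mutant signal on the client's template.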